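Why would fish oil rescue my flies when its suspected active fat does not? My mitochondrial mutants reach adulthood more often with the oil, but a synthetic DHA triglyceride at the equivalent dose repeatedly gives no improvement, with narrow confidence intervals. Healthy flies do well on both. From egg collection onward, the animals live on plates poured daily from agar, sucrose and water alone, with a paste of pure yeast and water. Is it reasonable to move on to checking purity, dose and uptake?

Yes, go ahead. The case that calls for an earlier step is when the food or agar contains an additive that stresses the system already damaged in the mutant. The antifungal nipagin, for example, can harm mitochondria and may hide a synthetic supplement's benefit while the natural source still works. Your plates and paste contain no preservative, so there is nothing to remove.

Start with the identity and purity of the stock. DHA oxidizes readily, so check for oxidation and try a fresh lot. Next, run a dose series spanning the amount the oil supplies, alongside unsupplemented and fish oil groups. Include healthy flies to catch toxicity at higher doses, and treat each plate as one replicate.

If survival stays flat, confirm that the larvae eat the paste, then measure DHA in their tissues after clearing the gut. Lower levels than in oil-fed larvae would point toward a delivery problem. Similar levels without rescue would suggest that DHA alone is insufficient under these conditions. In that case, test other components, such as EPA, singly and together with DHA.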